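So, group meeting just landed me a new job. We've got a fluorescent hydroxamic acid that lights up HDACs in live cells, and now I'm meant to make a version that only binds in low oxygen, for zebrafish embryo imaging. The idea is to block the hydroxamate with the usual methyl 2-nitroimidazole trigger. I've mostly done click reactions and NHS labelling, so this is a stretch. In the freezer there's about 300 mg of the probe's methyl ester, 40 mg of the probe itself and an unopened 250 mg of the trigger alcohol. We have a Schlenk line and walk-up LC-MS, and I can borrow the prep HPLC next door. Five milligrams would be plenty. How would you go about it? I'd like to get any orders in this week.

I'd make more hydroxamic acid and alkylate it with the trigger chloride. The trigger's alkoxyamine is unstable, so avoid NHS-style coupling. Order LiOH, carbonyldiimidazole, hydroxylamine hydrochloride, mesyl chloride, pyridine, NaH, dry THF and dry DMF. Any amine or indole NH needs Boc protection first (Boc anhydride/DMAP, removed afterwards with TFA/triisopropylsilane).

1. Hydrolyse 100 mg of ester with LiOH (3 equivalents) in THF/water, then acidify.
2. Activate with carbonyldiimidazole (1.5) in THF for an hour, then stir overnight with hydroxylamine hydrochloride (2).
3. Stir 100 mg of alcohol with mesyl chloride (1.5) in pyridine for three hours. Isolate the chloride (potent alkylator, fume hood).
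4. Deprotonate the hydroxamic acid with NaH (1.0) in DMF at −5 °C for 20 minutes. Add chloride (1.1), stir overnight at room temperature, then quench and run prep HPLC. NaH/DMF can run away, so get supervision, stay small and never heat it.

Pilot step 4, watching for dialkylation (+278 rather than +139 Da), and confirm O-alkylation by carbon NMR. Save your 40 mg for controls. Work in dim light, and check for free probe by LC-MS before imaging, since it binds regardless of oxygen.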